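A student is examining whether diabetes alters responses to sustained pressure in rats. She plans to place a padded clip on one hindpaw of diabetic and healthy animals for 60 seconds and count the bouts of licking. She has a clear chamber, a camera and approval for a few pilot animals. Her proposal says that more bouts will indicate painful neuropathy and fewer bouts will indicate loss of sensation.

Question 1. Why might fewer bouts lead her to the wrong conclusion?

Answer. Licking can fall at both ends of the response range. A numb animal has little reason to lick, while a very sensitive one may shake the paw so much that it has little chance to. Her count would give both a low score, and she could describe hypersensitive rats as having lost sensation.

Question 2. What should she record?

Answer. The essential additions are shaking time and behavior after release. She should film an undisturbed baseline, the 60-second pinch, and a fixed period afterward, starting with five minutes and confirming in pilots that healthy rats settle within it. In all three periods she should note the onset and offset of each episode of shaking and licking, then total the seconds and bouts. Single licks are too quick to count reliably.

Her prespecified outcomes should be time spent shaking while clipped, licking while clipped, and licking once freed. An optional summary of the pinch is (shaking seconds + licking seconds) / observed seconds, with overlap counted once. It has not been validated and can mask a change of behavior, so both parts belong beside it.

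Question 3. How should she interpret and check the results?

Answer. Increased shaking, with licking that continues after healthy rats have stopped, indicates a heightened response even when the original count is low. Reduced pain is a fair reading only if responding falls, no other pain behavior takes over, and movement is preserved. She should therefore note jumps and escape attempts, run an open-field test, and check the baseline for spontaneous shaking or licking. A second sustained stimulus can confirm the direction, although an unchanged heat latency would not rule out an effect.

The idea that shaking crowds out licking comes from limited observations in mice and has not been directly tested. She can assess it in her rats by plotting one behavior against the other for each animal and reading the bout timelines.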